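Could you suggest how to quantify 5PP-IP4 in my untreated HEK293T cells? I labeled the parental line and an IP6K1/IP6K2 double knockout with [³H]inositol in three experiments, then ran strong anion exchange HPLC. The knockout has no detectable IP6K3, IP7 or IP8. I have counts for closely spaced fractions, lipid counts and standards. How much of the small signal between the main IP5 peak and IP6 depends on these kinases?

Most people would first sum that whole stretch, but this masks the loss. Its earlier peak, I(2,3,4,5,6)P5 or its enantiomer, can rise in the knockout while the later 5PP-IP4 peak falls strongly. Locate both with standards and integrate them separately.

Divide the later peak by lipid counts and calculate R, the knockout-to-parental ratio, within each experiment. The IP6K-dependent share is 1 − R, which can be most of the peak even without treatment. Report the co-eluting remnant as unidentified, and state that your estimate assumes it is equal in both lines.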